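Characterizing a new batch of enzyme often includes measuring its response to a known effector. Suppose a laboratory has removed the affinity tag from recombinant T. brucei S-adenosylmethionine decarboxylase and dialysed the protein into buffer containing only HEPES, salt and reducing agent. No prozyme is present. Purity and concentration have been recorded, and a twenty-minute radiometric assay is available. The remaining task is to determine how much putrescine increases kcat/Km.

Putrescine stimulation of this enzyme appears to develop slowly, even when the activator is millimolar. Reactions begun with untreated protein therefore average over a period of incomplete activation and tend to give too small an effect. The remedy is to let activation finish before catalysis begins.

Prepare 30 µM enzyme in 50 mM HEPES at pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL albumin and 0.005% Nonidet P-40. Supplement one half with 4 mM putrescine and the other with buffer. **Incubate both, closed and without substrate, for two hours at 37°C.** Initiate reactions with small volumes of warm labelled substrate over a range of concentrations, leaving the putrescine concentration unchanged. Seal promptly with CO₂ traps and acidify within the linear period. Fit the blank-corrected rates and compare kcat/Km, expecting an increase of roughly twentyfold.

Two hours is a working condition, and the reason for the delay is unproven. Verify the timing by briefly assaying each half after 0, 30, 60, 120 and 180 minutes. The treated rate should level off. The untreated rate is reported to remain steady, which matters because a falling denominator mimics stimulation.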